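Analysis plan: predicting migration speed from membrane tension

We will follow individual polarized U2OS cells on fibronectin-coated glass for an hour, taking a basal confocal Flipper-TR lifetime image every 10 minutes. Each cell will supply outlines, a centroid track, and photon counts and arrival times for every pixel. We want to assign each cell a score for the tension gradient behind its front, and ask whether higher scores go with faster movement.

The correlation depends on a score that reflects protrusion. Front-edge minus central lifetime is unsuitable, because it includes a 1–2 µm high-lifetime border that is also present at retracting edges. The gradient of interest declines over more than 10 µm.

We will first label boundary segments as protruding or retracting at a threshold of 0.2 µm/min. For each class, we will bin pixels by distance inward and compute Σ(nτ)/Σn from their counts n and mean arrival times τ.

Where both curves show the border and only the protruding curve goes on declining, the score will be the fall in lifetime per micrometre beyond the border. We will start with a linear fit over 3–12 µm. As this interval has not been validated, we will adjust it to the profiles before looking at the correlation.

Slower cells may keep declining from the rear too. We will retain them and try actin-arrested cells as their reference, reporting that comparison separately. Finally, we will plot front slopes against centroid speed, with one point per cell.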